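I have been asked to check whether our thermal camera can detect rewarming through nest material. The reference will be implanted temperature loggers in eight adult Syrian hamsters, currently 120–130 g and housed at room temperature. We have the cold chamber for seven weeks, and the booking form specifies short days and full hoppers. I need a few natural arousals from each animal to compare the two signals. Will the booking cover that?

Syrian hamsters are facultative hibernators, and food shortage strongly prompts them to start. With full hoppers I could wait three months and film nothing during our booking. Underfeeding should not spoil a comparison of sensors, so I will seek explicit approval for restriction in the cold, with agreed weight-loss and bout-length limits for rewarming and refeeding.

I will house them singly at 5 °C with eight hours of light, constant water and normal food through day 20. I must keep all three weeks, since rushed animals may enter torpor but stop cycling. Provided they weigh 115–135 g, I will clear hoards, leave nests, and give 10 g on day 21, 5 g on day 22 and 3 g daily afterward. Onset should come around day 31.

The timing comes from one laboratory and the food type is unclear, so I will pilot one food, watching weight and arousals. I will log temperature at least every 90 minutes, watch torpid animals breathe for five minutes daily, and call the vet immediately if I see no breaths.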